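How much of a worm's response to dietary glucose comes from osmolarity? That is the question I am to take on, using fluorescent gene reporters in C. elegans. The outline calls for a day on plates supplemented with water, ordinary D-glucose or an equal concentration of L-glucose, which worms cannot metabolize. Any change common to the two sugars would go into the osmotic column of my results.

That column assumes that the sugars have nothing in common except their concentration, and I know of a counterexample. In the worm's BAG sensory neurons, a reporter for the insulin-like gene ins-1 drops after a day on either glucose at 40 mM. It does not drop on 40 mM sorbitol. Other reporters and doses need not follow suit, but any that did would land in the wrong column.

I therefore need sorbitol as a fourth, simultaneous treatment, matched in molarity. If my system consumes it, I will pick something that stays unconsumed. For each reporter I want confidence intervals on four differences, namely each glucose against water and each against sorbitol. A large P value for sorbitol alone will not do.

Where only D-glucose acts, L-glucose can remain my control. Where the three solutes behave alike, I will suspect osmolarity and confirm with a compound of different chemistry. Where L-glucose stands apart from water and sorbitol, I will keep its effect out of the osmotic column and fill that column from sorbitol.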